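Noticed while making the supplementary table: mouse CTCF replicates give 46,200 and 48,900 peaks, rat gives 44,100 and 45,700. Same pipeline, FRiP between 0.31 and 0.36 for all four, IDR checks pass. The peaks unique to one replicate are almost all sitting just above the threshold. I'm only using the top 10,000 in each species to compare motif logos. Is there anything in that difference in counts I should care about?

No, there is nothing to worry about. Your replicates differ by about 6% in mouse and 4% in rat, which is ordinary variation from weak peaks falling on either side of a cutoff. The small gap between species is equally unremarkable and shouldn't be read as biology. With similar FRiP and passing IDR, your top 10,000 should be well clear of those marginal calls.

Go ahead with the logos, taking the top peaks from each species' IDR set with the same ranking measure, motif settings and window, such as 50 bp either side of the summit. Put both logos in the same orientation, and list the IDR counts beside the replicate counts in your table.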